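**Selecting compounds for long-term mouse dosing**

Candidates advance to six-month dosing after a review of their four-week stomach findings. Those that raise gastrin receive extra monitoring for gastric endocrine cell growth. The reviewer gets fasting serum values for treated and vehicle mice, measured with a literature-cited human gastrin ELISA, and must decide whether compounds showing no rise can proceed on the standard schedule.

The customary shortcut is to clear any compound with flat readings on a technically acceptable plate. However, a human kit can overlook established mouse hypergastrinaemia despite earlier published use, so monitoring could be dropped wrongly.

1. Obtain sera from about four known hypergastrinaemic mice and four matched normals. They supply a real difference that the kit must find.
2. Run them with spikes and serial dilutions. Those checks reveal serum interference but cannot alone establish recognition of mouse gastrin.
3. Dilute the high sera into the normal range, because detecting an enormous rise does not prove that a doubling would show.
4. Calculate the control ratio as exp(mean ln high − mean ln normal), with a Welch interval on the log scale. Require clear separation near the expected size, since compression hides smaller effects.
5. If the controls fail or were omitted, withhold clearance, because the readings exclude nothing. Retest unthawed serum by mouse-validated radioimmunoassay.

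The evidence behind this precaution is narrow and does not implicate every human kit. These steps show whether ours works.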